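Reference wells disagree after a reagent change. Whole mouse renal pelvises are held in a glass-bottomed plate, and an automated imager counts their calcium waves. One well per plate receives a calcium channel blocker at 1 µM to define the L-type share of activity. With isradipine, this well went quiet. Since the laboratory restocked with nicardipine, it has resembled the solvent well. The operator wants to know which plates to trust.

Run both drugs, the selective T-type blocker TTA-A2, and time-matched solvent in separate wells, stepping tenfold from 1 nM to 10 µM. Wait ten minutes per step, then record five. Both sets of plates may be accurate, because Cav1.3 may withstand nicardipine and isradipine may also block T-type channels, though neither explanation is confirmed. No single well therefore defines the L-type share. Infer L-type dependence if both dihydropyridines inhibit below 1 µM. If just isradipine does, report isradipine sensitivity. A TTA-A2 response suggests T-type participation without identifying isradipine's target.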